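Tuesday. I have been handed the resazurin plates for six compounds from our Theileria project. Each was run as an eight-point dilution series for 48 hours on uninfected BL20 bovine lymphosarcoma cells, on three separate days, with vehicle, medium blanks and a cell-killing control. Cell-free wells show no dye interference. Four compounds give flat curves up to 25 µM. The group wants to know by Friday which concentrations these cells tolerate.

Ordinarily I would normalise the fluorescence and read a flat curve as no effect. That reading fails when infected cells are standing in for Theileria, because a compound can cut parasite load roughly as well as buparvaquone while its host keeps multiplying for days. To call something inactive there, I would need parasite nuclei counted per cell.

These are uninfected BL20 cells, though, and the question is what they tolerate. There is no schizont whose loss could be hidden. The cells producing the signal are the ones I have been asked about, so the standard analysis fits and parasite staining would add nothing.

I will check that the killing control worked, then calculate viability as 100 × (treated − blank) / (vehicle − blank) for each plate. Where the signal falls, I will fit a dose-response curve and report the highest tolerated concentration, along with the half-maximal concentration if it is reached. I will show the variation across the three days.

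The four flat curves go down as no detectable loss of BL20 viability up to 25 µM over 48 hours. I can finish this with the plates I have.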